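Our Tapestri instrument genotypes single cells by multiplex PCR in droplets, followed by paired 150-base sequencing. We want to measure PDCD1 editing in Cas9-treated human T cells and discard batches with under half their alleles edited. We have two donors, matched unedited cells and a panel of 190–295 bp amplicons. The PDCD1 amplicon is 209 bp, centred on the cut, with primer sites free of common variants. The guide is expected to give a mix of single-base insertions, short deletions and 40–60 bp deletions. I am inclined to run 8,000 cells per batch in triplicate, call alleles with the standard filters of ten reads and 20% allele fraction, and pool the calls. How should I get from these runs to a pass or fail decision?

With 8,000 cells in triplicate, counting error will be below one percentage point even if many cells are lost, so any wrong decision is more likely to come from bias. Can the reads see every expected edit? The cut lies about 105 bases from either end, within reach of a 150-base read, and a roughly centred 60 bp deletion spares both primers. Common primer-site variants are excluded too, so neither coverage nor priming worries me.

Will all alleles reach the sequencer equally, though? Removing 40–60 bp from 209 leaves 149–169 bp, well below the panel's smallest amplicon. Shorter products often amplify slightly better, but Tapestri libraries also undergo bead cleanups that remove short primer products. Barcodes and adapters add length to everything, yet these alleles will still be the shortest genuine molecules, closest to the cutoff. Partial losses multiply over successive cleanups, so depletion is a real risk.

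Would the filters soften that or worsen it? In a cell with one long deletion and one normal allele, a depletion beyond fourfold pushes the deletion below 20%, and the cell looks unedited. Uneven amplification means some cells cross that line with milder losses. A cell with two long deletions may fall below ten reads and vanish. Suppose 55 of every 100 alleles are edited, including 20 long deletions. Simply losing those gives 35 out of 80, or 44%, failing a good batch. Replicates would repeat the error, and unedited controls could not reveal it.

My plan would be to count two alleles per called cell and pass batches at 50%, but only after checking recovery. For each donor, compare the long-deletion fraction with bulk PCR of the same sample, sized by capillary electrophoresis without bead cleanup. If Tapestri falls clearly short, lengthen the amplicon to about 270 bp, keeping deleted products within the panel's range, and rerun. I am unsure how large the loss will be, but it is plausible enough that no batch should be discarded before that comparison.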